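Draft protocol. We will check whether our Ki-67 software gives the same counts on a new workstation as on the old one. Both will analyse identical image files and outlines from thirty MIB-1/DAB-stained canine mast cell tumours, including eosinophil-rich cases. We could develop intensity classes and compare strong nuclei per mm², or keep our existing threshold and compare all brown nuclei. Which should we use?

Comments. Variation between staining runs is the obvious worry, but both machines will read the same files.

The existing rule does treat one signal as proof of identity, so other cells giving that signal join the total. In these tumours, weak, nonspecific granulocyte staining can inflate the score and make a tumour seem more proliferative. For that to mislead you, however, you must be drawing a conclusion about the tumour. You are asking only whether two computers agree, and a brown eosinophil presents the same pixels to each. Take the second option, which also tests the analysis you actually run.

1. Copy the existing settings unchanged.
2. Count all brown nuclei on both machines.
3. Compare counts slide by slide, and investigate any mismatch.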